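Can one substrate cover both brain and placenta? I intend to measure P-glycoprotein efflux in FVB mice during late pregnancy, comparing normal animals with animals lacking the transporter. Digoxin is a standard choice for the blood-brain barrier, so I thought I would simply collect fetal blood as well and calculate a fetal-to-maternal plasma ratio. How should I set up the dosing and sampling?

For the placenta you need a different substrate, paclitaxel. In FVB mice late in gestation, knocking out P-glycoprotein multiplies digoxin's maternal brain-to-plasma ratio by about forty while leaving its fetal ratio almost where it was. You would conclude that the placental pump does very little. Yet the same knockout lifts paclitaxel's fetal ratio about threefold on gestational day 15.5 and seven- to eightfold on day 17.5.

Start with timed matings, wild type with wild type and knockout with knockout. The sire matters because the barrier is built from fetal cells. Pick one collection day for both groups, as protein binding and the size of the response both change as pregnancy advances.

For dosing, bring the Taxol formulation to 3.51 mM paclitaxel with water and run a subcutaneous pump at 1.0 µL/h for 48 hours to reach a steady level. Then take plasma from the dam and her fetuses. Your assay should quantify 0.2 ng/mL, because normal fetuses reach just a few percent of the dam's concentration. Fetal concentration divided by maternal concentration gives the total ratio.

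If you want unbound ratios, dialyze the two plasmas separately. Put 100 µL containing 26 nM paclitaxel against 350 µL of phosphate-buffered saline for 12 hours at 37°C. Each unbound fraction is the buffer concentration over the plasma concentration. Multiply your total ratio by the fetal fraction and divide by the maternal fraction. Don't take an answer below one as proof of pumping, since knockouts give that too. The evidence is the difference between genotypes.

How well paclitaxel picks up a partial loss of activity is unsettled, but your comparison involves complete loss. Keep digoxin for the brain question, and run the placental experiment with paclitaxel.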